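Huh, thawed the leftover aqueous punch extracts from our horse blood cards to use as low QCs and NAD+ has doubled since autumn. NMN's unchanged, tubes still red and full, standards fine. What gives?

Most likely NAD+ has formed in the tubes. It can double in water eluates of human blood spots even at −20 °C while NMN stays put, and horses may be similar. Red extracts contain haemoglobin and probably active enzymes, which could make NAD+ from NADP+ or NADH, though the source is uncertain.

Compare raw internal standard areas and ion ratios with autumn's to exclude a measurement shift. Release of protein-bound NAD+ is also possible.

Then split an extract, quenching half immediately with four volumes of cold methanol and half after an hour on the bench. A rise indicates ongoing conversion, and spiking separate aliquots with NADH or NADP+ tests the source. No rise could mean it is slow or finished.

Either way, make new low QCs from fresh extract. Add two volumes of acetonitrile straight after elution, spin, store single-use aliquots at −80 °C and check their stability. Solvent won't undo the rise, and it varies too much to correct, so any samples stored in water need repeating.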